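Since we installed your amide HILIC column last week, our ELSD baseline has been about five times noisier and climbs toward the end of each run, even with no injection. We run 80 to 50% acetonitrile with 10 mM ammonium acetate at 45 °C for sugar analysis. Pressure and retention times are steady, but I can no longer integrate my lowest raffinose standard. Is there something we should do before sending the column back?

The likeliest cause is column bleed, and a thorough wash is worth trying before you return it. New silica-based HILIC columns can shed traces of nonvolatile material, especially at the watery end of the gradient. An ELSD sees this even when retention and pressure are normal.

First, replace the column with a union and run a blank gradient at the same detector settings. If the baseline is quiet, the column is the source. Refit it with the outlet going to waste, bypassing the detector, and wash at 45 °C and half your usual flow with about 50 column volumes of 50:50 acetonitrile and water. That is roughly 90 mL for a 150 × 4.6 mm column. Follow with 20 to 30 volumes of starting eluent, reconnect, and run several blanks. If they are improving, continue conditioning overnight.

If the noise persists with the union, suspect the eluent, then the detector. Make fresh eluents with LC-MS grade ammonium acetate and solvents. If that changes nothing, check the gas supply and clean the nebulizer and drift tube as the manual directs, since earlier bleed may have left deposits.

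To reduce any remaining background, try 35 °C, drop to 5 mM buffer, and end the gradient at 60% acetonitrile if your last sugar still elutes. Cooling can broaden or split reducing sugar peaks, although raffinose has no anomers to separate. Keep your standards in about 70 to 75% acetonitrile so that the lowest gives a sharp peak.

If the baseline is still several times noisier after overnight conditioning, and quiet with the union, ask us for a replacement. Send the serial number and the blank traces with and without the column.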